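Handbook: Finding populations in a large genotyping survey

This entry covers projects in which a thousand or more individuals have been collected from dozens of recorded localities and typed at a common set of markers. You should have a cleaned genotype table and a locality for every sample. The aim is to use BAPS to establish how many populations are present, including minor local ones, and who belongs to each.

1. Cluster whole localities first and record the best log marginal likelihood (logML). That partition is also available to an individual-level search, so it sets a benchmark.
2. Cluster individuals using identical samples, loci and model. A lower score means the search failed, even if replicates agree.
3. Raise maximum K into the hundreds as needed, because it also shapes the starting partition, and coarse starts can lose small, weakly differentiated populations. Where supported, also start from the locality solution.
4. Stop once logML reaches or passes the benchmark and no longer improves.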